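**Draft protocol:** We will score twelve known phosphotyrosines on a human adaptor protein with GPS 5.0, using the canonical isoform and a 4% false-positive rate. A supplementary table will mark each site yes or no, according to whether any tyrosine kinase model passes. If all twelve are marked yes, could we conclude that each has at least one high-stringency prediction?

**Comments:** Keeping only the best hits from many models can leave them all pointing at the same targets. GPS tyrosine sets do grow more similar from 15% to 4%, even for remote relatives, perhaps through a preference for well-studied sites. Anyone distinguishing kinases would need to measure overlap and study bias before settling on a threshold.

Your sites may well be shared in this way. However, a site earns the same yes whether one kinase claims it or twenty, so your conclusion would hold.

1. Run the tyrosine models at 4%.
2. Mark every site with at least one passing score.
3. Report these as predictions, giving the version and cutoff.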